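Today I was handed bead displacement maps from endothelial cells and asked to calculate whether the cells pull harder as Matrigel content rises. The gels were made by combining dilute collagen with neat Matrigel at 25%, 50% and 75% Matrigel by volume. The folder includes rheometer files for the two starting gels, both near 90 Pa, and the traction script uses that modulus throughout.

Only the starting gels were measured. Mixing thins both networks and can reduce fibril connectivity, so I expect the modulus to hold around 25% but drop below both ingredients at 50–75%. Calculated traction scales with the assumed modulus, so a gel half as stiff would make my answer about double the truth. Evidence on the dip's depth is thin. Before calculating forces, I will remake each blend in triplicate from the same lots, polymerise for 30 minutes at 37 °C, and use its own storage modulus at 1 Hz and 1% strain.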